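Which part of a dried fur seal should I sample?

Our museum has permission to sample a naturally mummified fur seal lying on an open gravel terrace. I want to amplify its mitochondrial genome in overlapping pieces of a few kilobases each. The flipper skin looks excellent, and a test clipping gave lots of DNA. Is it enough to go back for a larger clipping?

I would bring back deep muscle as well. Each PCR needs template that is unbroken from one primer to the other, and a large yield does not show that you have any. A flipper exposed to years or even months of weather could be full of DNA too short to amplify.

In mummified dolphins, frozen muscle can keep longer DNA than skin, although skin wins on amount and purity. Shelter is the likely reason, and it could apply to your seal. However, the dolphin findings are not uniform, and applying them to seals is an extrapolation that you should test.

Cut well into the back muscle, taking enough to repeat the extraction several times. Freeze it in a plain bag at −20 °C, leaving out ethanol, and preserve the clipping in 96% ethanol. Run the extracts side by side on agarose and look for DNA longer than your amplicons. Keep dilute extracts even if their absorbance ratios look poor, as those are unreliable below about 20 ng/µL. Finally, amplify and sequence one seal target, because large DNA on the gel might be bacterial.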